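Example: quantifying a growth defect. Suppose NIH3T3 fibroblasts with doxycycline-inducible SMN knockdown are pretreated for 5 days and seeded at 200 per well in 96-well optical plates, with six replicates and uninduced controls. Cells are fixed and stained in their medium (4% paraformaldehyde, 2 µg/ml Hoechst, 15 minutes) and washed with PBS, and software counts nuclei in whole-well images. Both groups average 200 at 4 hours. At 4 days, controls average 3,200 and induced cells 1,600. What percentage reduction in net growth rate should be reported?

The counts point to a 25% reduction in net growth rate. Controls increased 16-fold, which is four doublings, while induced cells increased 8-fold, which is three. Over the 92 hours between counts, that gives about 1.04 and 0.78 doublings per day.

This calculation would understate the defect if the controls had run out of room and slowed down. However, 3,200 cells in a well of roughly 0.32 cm² is about 10,000 per cm², well below confluence for NIH3T3 cells, and sparse enough for nuclei to be counted separately. Unequal attachment or loss during washing could also distort the comparison, but both groups gave the full 200 cells at 4 hours, and fixing in the medium secures attached cells before any wash.

The calculation therefore holds. Report a 25% lower net growth rate in induced cells, with the doubling time lengthening from about 23 to 31 hours. The 50% difference at day 4 describes final cell number, which reflects that slower rate compounded over time.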